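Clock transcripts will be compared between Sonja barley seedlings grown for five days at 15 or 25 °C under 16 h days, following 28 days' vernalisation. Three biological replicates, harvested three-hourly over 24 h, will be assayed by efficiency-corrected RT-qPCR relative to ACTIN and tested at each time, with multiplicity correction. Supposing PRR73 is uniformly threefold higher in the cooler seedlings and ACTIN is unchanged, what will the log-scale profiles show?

A logarithm turns a constant ratio into a constant difference. With ACTIN unchanged and amplification efficiencies corrected, a threefold difference in PRR73 passes directly into the normalised values. At every sampling time, the logged value at 15 °C then equals the logged value at 25 °C plus log 3, however strongly the transcript cycles.

One possible concern is that two temperatures cannot describe the whole ambient range. The response could be steady, have a threshold or reach a maximum somewhere between them. That would matter for a prediction at 20 °C or a general claim that cooling raises PRR73, but no shape of the intervening curve can alter the stipulated difference between 15 and 25 °C.

Another is that the daily trough could approach the detection limit, where noise or a substituted floor value might compress the gap. This would require very few template copies per reaction. Nothing given suggests that, and any effect would be confined to the lowest points. For scale, a threefold change corresponds to about 1.6 cycles at near-perfect efficiency, comfortably above ordinary technical scatter.

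The profiles should therefore be parallel, with the 15 °C curve lying above the 25 °C curve by about 1.58 units on a log2 scale, 0.48 on a log10 scale or 1.10 on a natural-log scale. Peak time, trough time, shape and peak-to-trough distance on the log scale will be the same. On a linear scale the cooler seedlings would show a threefold larger absolute swing, although their relative amplitude is unchanged. The pattern amounts to a temperature effect with no temperature-by-time interaction. If some individual times miss significance after correction, that would reflect scatter around the same offset and would not show that the response is restricted to part of the day.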